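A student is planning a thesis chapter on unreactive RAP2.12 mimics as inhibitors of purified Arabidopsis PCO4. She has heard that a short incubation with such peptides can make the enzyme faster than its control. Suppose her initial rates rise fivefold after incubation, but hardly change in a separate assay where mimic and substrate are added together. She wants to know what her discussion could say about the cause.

**1. Could she write that the mimics activate PCO4 by changing its conformation?**

She could offer that only as the probable explanation. She can state firmly that PCO4 preincubated with mimics runs several times faster than enzyme held without them, and that enhancement is under twofold or absent with simultaneous addition. However, a ratio rises when its denominator falls. Dilute enzyme might lose activity while waiting, and bound mimic might prevent that loss. Her control waits too, so it cannot separate these accounts. With separate assays, even order of addition remains a likely reason for the difference until she compares the orders directly.

**2. What experiment would let her say more?**

She should run both orders in one session. She prepares enzyme with FeSO4 and ascorbate, and substrate with TCEP, each at double strength. Mimic goes into either mix at 400 µM. After six minutes at 25 °C, she combines equal volumes to reach 0.1 µM PCO4, 20 µM substrate, 200 µM mimic, 20 µM FeSO4, 1 mM ascorbate and 5 mM TCEP, at pH 8. She divides every initial rate by its own vehicle control and uses unrelated peptides at 200 µM to gauge nonspecific enhancement. She also measures freshly diluted enzyme without any wait, both with and without mimic.

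**3. How should the outcomes shape her chapter and her screen?**

A larger ratio after preincubation would establish that order matters, whereas matching ratios would show that it does not for that mimic. If enzyme preincubated with mimic surpasses the held control and both fresh samples, she can write that the data support activation, with a conformational shift as the proposed mechanism. If it only approaches fresh enzyme while the held control falls, she should write that protection is sufficient to explain the gain.

She should then correct any loss during holding. If enhancement remains, she should try simultaneous addition first, keeping preincubation as a separate condition so that slow binders are still detected.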